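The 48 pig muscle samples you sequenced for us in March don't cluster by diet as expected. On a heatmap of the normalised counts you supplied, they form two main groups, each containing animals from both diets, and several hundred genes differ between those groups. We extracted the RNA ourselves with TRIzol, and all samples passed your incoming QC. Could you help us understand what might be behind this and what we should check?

The likeliest explanation is a sample handling or tissue difference, although sex is the quickest thing to rule out. Incoming QC would not detect most such differences. I would check these in order:

1. Extraction or collection batch. Compare the groups with slaughter date, time to freezing, extraction day and operator. Variable homogenisation or interphase carryover with TRIzol can change the RNA recovered. More intronic reads suggest extra nuclear RNA, while more intergenic reads suggest genomic DNA, which calls for DNase treatment and new libraries.

2. Tissue composition. Sampling depth or site can change fibre type and fat content considerably. Look at MYH7 and TNNT1 for slow fibres, MYH4 for fast, ADIPOQ and PLIN1 for fat, and COL1A1 for connective tissue. If these separate the groups, include a composition score in the analysis, unless diet itself affects it.

3. Sex or genetic background. XIST and the Y-linked genes DDX3Y and EIF2S3Y will show quickly whether sex matches the split. Also compare sire, litter and pen.

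4. Processing at our end. We should check the groups against library preparation batch, plate position and run, along with RNA integrity, gene body coverage, duplication and rRNA content. If our preparation is implicated, the affected libraries can be remade.

The fastest test is a PCA of variance stabilised counts, coloured by each of these factors, alongside the top 50 genes separating the groups. Please send us that gene list and your collection and extraction records so we can match them to ours. If nothing fits, re-extracting three samples from each group together and sequencing them will show whether the split lies in the tissue or the processing.

Because both diets appear in both groups, the comparison is probably recoverable. Analyse raw counts in DESeq2 with the identified factor plus diet, or use svaseq if it remains unknown. Diet effects in muscle are often modest, so they can be real without driving the clustering.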